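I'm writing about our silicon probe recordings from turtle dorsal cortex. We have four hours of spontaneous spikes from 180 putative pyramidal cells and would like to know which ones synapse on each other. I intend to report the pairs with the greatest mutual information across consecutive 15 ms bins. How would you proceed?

That list could include many unconnected pairs, because spikes predicting silence also score highly, even among excitatory cells. Correlate each source's binarized train with its target's next bin, report the negative fraction among top scorers, and keep only positive pairs. When negatives abound, this can help more than background correction, raising detections severalfold at equal precision.

However, wrong lags can make true synapses negative. With precise timing and varied delays, first scan lags in roughly 1 ms bins, taking signs at cross-correlation peaks. Check this untested combination in simulations.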